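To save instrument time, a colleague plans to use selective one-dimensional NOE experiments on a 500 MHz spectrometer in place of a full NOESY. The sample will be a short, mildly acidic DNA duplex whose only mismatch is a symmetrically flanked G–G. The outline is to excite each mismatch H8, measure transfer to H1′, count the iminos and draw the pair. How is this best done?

The natural first move is to call weak transfer anti, but broadening undermines that in one dimension too. Inspect H8 widths beforehand. Around pH 5.4, these duplexes can give broad lines and two upfield iminos, probably from alternating syn–anti and anti–syn Hoogsteen forms with one imino exposed, so counting iminos won't count bonds. If lines are broad, remeasure at several temperatures well below melting. If still undecided, try N1-methylguanosine for one partner and check C8 for a downfield syn shift. The substitution could enforce syn, so draw that pair only if the surviving iminos closely match the unsubstituted sample's.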